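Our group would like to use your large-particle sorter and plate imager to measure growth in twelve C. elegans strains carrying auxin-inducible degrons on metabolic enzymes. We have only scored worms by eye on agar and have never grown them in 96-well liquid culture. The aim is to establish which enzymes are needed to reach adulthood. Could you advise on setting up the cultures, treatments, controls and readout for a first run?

I would pilot two or three strains first, since growth and auxin tolerance can differ in liquid.

1. Bleach adults, hatch the eggs overnight, and sort about 30 L1s per well into a final 100 µL of complete S medium with washed E. coli at about 5 mg/mL wet weight. Use one food batch, because diet affects metabolic phenotypes.
2. Test water-soluble K-NAA and the natural auxin IAA separately at 0, 1 and 4 mM, with six wells each and matched ethanol controls for IAA. Use 4 mM if it doesn't delay controls, since lower doses can miss phenotypes.
3. Include the TIR1-only parent and a degron known to arrest in every condition. Untreated tagged strains reveal tag effects or basal degradation.
4. Shake at 20°C in a humid box, with buffer in the outer wells and strain positions randomized.
5. Image daily. Once controls are gravid, at around 72 hours, measure time of flight and extinction on the sorter. These report size, so confirm adulthood by vulval morphology or eggs.
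6. Keep a duplicate plate for two more days to distinguish delay from arrest.

Then run all twelve on three separate days, treating each day as a replicate. You can screen on K-NAA, but retest negative or weak results on IAA, because a strain can arrest on only one auxin even when its fluorescent tag disappears on both. Confirm depletion and normal growth on both before calling any enzyme dispensable, and use agar for strains that grow poorly in liquid. Please send us your strain list, including TIR1 promoters and fluorescent tags, when you book.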